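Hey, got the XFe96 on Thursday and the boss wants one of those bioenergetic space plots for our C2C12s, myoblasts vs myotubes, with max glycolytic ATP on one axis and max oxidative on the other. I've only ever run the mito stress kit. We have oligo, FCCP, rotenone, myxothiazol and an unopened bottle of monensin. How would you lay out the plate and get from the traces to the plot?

I'd measure the two maxima in separate wells, following Mookerjee and colleagues (2017, JBC, plus its correction). Start differentiating now, since myotubes need about five days.

1. Seed about 10,000 myoblasts per well on Wednesday. Allow at least eight wells per cell type per protocol, with blank corners.
2. Use bicarbonate-free medium with 5 mM HEPES, pH 7.4. Measure buffering power with HCl injections into spare cell-free wells.
3. For oxidative capacity, inject 10 mM glucose plus 1 mM pyruvate, 2 µM oligomycin, FCCP (0.5 to 2 µM across wells), then 1 µM each rotenone/myxothiazol.
4. For glycolytic capacity, inject glucose, rotenone/myxothiazol, then 20 µM monensin (ethanol stock) to raise ATP demand. Take three readings per step. Give four extra wells per cell type 2 mM glutamine instead of glucose, since cells can show apparent capacity after these drugs even without sugar.
5. Subtract nonmitochondrial OCR. Convert ECAR to proton production and subtract about 0.95 × OCR for CO₂. Glycolytic ATP is the remainder plus 0.33 × OCR.
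6. Maximum oxidative ATP is about 4.97 × (FCCP OCR minus oligomycin OCR) + 0.24 × FCCP OCR, assuming glucose oxidation. This is theoretical, since ATP synthase may limit first.
7. Normalise to protein, draw each cell type's rectangle from the origin to its maxima, and mark basal rates inside. Report the sugar-free values too, and see whether your comparison survives subtracting them. This is only a check, since they may include real glycolysis from glycogen.

Check lactate in a few monensin wells, since not all acid is glycolytic, and wash gently because myotubes peel.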